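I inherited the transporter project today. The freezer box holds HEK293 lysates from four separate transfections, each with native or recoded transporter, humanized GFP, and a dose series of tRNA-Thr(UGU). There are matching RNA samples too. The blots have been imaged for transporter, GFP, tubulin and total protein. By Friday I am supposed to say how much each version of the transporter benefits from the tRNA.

My first instinct is to divide by GFP, since its threonines are nearly all ACC. But the codon table can't tell me that it is neutral. Threonine tRNAs are in short supply in these cells, and I should expect this one to lift even optimized GFP. Dividing would shrink both answers by GFP's own gain, and a modest improvement could look like a loss.

So I'll first check that tubulin tracks total protein. If it does, I'll take transporter over tubulin at each dose, relative to the same ratio without added tRNA. GFP gets identical treatment as a third outcome. I won't assume the recoded transporter is flat either, so I'll compare the sizes of the responses.

Tubulin says nothing about delivery. I'll average the four transfections and check plasmid uptake if I suspect a dose trend. The RNA will give me protein per transcript, using an endogenous reference.

I still need GFP titrated without transporter, plus an unrelated tRNA. The evidence is too narrow for me to borrow a correction factor.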